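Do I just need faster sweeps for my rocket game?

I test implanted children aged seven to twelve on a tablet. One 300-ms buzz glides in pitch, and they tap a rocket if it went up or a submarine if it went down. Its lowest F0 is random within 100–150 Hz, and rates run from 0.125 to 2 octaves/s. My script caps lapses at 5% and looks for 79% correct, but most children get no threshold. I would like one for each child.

You do need faster sweeps, but change the question too. Children tend to choose the rocket for anything high-pitched, and they keep doing so when F0 is randomized. At 11 octaves/s, a fall ending at 120 Hz starts near 1,200 Hz and may well earn a rocket. Speeding up your present game could therefore make falls score worse, in a way no fixed bias term describes.

Try three talking animals instead. Pick a fresh base from 100–150 Hz on every trial, and set the top to base × 2^(0.3 × rate). All three sounds travel between those same endpoints. The leader sweeps in a random direction, one follower copies it, and the other reverses it, with follower order randomized. Ask who failed to copy. Overall height now has little pull. Separate sounds by 300 ms, and jitter levels by only ±3 dB, or children will choose the conspicuously loud or quiet animal.

Warm up at 11 octaves/s until they score 80% over 20 trials. If several blocks fail, offer 21, but nothing steeper, as that largely exceeds temporal pitch. Then interleave 0.17, 0.34, 0.69, 1.4, 2.8, 5.5 and 11 octaves/s, ten times per direction, and shift the set to surround the child's transition. Expect guessing up to about 0.7 and thresholds near 2.5, beyond your current maximum. These are loosely established guides, so trust each child's curve.

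Your script is also too strict, because children often level off well short of perfect. Fit separate log-rate Weibulls for rising and falling targets, weighted by trial numbers, with Gaussian priors of 0 ± 30% for lapses and 50 ± 10% for the floor. Calculate d′ = z(P_rising) + z(P_falling) from the fits, where z is the normal quantile. Quote the rate giving 0.77, along with this formula. Curves that never get there are unmeasurable.

Finally, graph each direction against base and rate. Opposing base slopes or a drop for fast falls reveal answers based on height. If naming direction is essential, keep the rockets with these checks and the lower criterion, because spotting a mismatch does not establish that skill.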